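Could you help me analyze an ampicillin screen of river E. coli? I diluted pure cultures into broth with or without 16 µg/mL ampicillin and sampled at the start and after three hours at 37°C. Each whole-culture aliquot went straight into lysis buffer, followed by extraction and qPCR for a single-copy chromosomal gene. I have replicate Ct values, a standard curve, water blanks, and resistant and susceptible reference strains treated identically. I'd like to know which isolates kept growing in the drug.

A Ct value reflects how much amplifiable DNA reaches the reaction, so its meaning depends on what happened before extraction. When PMAxx is used, dye entry removes DNA from that count. Adding Gram-negative enhancer after ampicillin can then silence even resistant E. coli, which is why such assays need dye conditions chosen for each drug.

Your aliquots went directly into lysis buffer. With no dye or enhancer involved, that failure cannot occur, and you can use the usual comparison of DNA accumulation.

1. Check that the water blanks are negative, replicates agree, and samples fall within the standard curve.
2. Convert each Ct to copies. For a curve written as Ct = slope × log10(copies) + intercept, copies = 10^((Ct − intercept)/slope). Correct for any dilution.
3. For each culture, calculate growth as log2(copies at three hours/copies at the start). This approximates the number of DNA doublings.
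4. Confirm that each isolate clearly grew without ampicillin. If it did not, its failure to grow with the drug tells you nothing, and it needs repeating.
5. Subtract growth with ampicillin from growth without it. A difference near zero means little inhibition, while a large difference means strong inhibition.
6. Verify that the two references separate by much more than the replicate scatter. Classify isolates resembling the resistant reference as presumptively resistant, and those resembling the susceptible reference as presumptively susceptible. Leave intermediate values unresolved.
7. Use broth microdilution for unresolved isolates and to validate the screen before reporting formal categories.

Expect susceptible cultures to remain PCR-positive. DNA from dead cells is still present in a whole-culture aliquot, and some replication can occur before ampicillin lyses them. The informative quantity is how far they fall behind their drug-free partners, which you can calculate from the data you already have.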